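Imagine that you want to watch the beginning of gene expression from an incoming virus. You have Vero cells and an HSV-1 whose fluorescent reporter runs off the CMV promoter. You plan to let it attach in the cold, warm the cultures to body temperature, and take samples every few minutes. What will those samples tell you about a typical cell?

They will tell you less than you hope, because each averages cells that have lit up with cells still dark. Entry is coordinated, yet the lights come on over hours. Perhaps much of that variation develops after the genome reaches the nucleus. Two extra degrees do most to draw the onsets together, and more virus helps a little. That holds for this reporter; for the virus's own genes, you would have to demonstrate it. So bind for an hour at four degrees, at multiplicity twenty, then warm quickly and hold at thirty-nine, mock controls included.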